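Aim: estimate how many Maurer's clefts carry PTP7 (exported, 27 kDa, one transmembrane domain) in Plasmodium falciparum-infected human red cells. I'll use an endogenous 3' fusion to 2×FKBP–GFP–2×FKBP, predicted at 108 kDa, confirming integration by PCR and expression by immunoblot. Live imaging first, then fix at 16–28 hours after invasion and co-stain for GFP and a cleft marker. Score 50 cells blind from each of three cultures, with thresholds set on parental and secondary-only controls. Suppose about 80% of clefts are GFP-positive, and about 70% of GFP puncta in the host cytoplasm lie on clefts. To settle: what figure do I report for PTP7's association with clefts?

Report that about 80% of Maurer's clefts carry detectable PTP7–GFP at 16–28 hours after invasion. Give the mean and spread of the three cultures, treating each culture as one replicate.

The aim is to count clefts carrying the protein, so clefts are the denominator. The 70% answers a different question, namely how many exported GFP puncta lie on clefts, and should be given separately. The remaining 30% may be vesicles or other structures in the host cytoplasm. Do not average the two figures.

The tag adds about 81 kDa to a 27 kDa protein, so could it be misdirecting PTP7? A fusion that exported badly would collect in the parasite or its vacuole, and one that had lost its targeting would be spread diffusely or sit elsewhere. Here it reaches the host cell and concentrates on most clefts. Neither GFP nor FKBP has a cleft-targeting signal, and expression is from the native promoter, so the tag is unlikely to have created that pattern. The 80% stands, described as measured with the endogenously tagged protein.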